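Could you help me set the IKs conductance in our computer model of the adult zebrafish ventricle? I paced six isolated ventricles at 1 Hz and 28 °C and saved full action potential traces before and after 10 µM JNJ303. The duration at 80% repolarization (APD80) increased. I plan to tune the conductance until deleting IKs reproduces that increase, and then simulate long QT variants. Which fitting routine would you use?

Hold off on fitting. JNJ303 barely blocks zebrafish Kv7.1/KCNE1 at that concentration, so you would probably build an off-target effect into every simulation.

First calculate APD80 − APD25 for each heart, before and after treatment. IKs block should lengthen this late phase beyond control drift. Next, apply 10 µM E4031 for 30 minutes to block IKr, confirm a stable baseline, and add JNJ303 with E4031 still present. An IKs effect should grow. If neither happens, drop this fitting target. Try chromanol 293B, which does block the zebrafish channel, and apply the same checks.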